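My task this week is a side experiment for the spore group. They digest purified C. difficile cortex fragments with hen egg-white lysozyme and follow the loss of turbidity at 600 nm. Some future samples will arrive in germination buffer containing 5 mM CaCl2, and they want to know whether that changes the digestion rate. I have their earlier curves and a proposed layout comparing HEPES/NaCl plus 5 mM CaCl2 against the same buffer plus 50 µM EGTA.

Could the chelator be taking away something that the reaction needs? It could if these were intact spores responding to taurocholate and glycine. Their germination seems to require low-micromolar calcium, probably as a cofactor, in addition to responding to much higher levels as a signal. In that assay I would keep the background calcium in my baseline and reserve EGTA for a separate micromolar titration with equal calcium added back.

These wells, however, hold purified cortex and hen lysozyme. No germination pathway is operating, and this enzyme needs no metal cofactor, so there is no trace requirement for EGTA to disrupt. The proposed layout is fine.

I will match pH between the buffers and balance ionic strength with NaCl, since lysozyme is sensitive to both. Each buffer gets replicate wells with equal substrate and enzyme, plus enzyme-free wells to reveal settling or clumping. Then I will subtract those blank slopes, compare the initial rates, and report any difference as the effect of calcium on the digestion.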